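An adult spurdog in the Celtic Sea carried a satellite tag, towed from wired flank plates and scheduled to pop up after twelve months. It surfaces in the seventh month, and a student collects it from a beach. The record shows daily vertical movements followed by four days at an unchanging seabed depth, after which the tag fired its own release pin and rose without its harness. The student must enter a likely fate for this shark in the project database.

Question 1. When would this timing suggest attachment failure?

Wires placed only in muscle, behind the cartilage at the first dorsal spine's base, can migrate out after six or seven months. The tag then surfaces with its plates and harness.

Question 2. Does that apply here?

It does not. This tag stayed down until it triggered its own release, and it left the harness behind.

Question 3. What should the student enter?

The ordinary reading stands, so the entry is a constant-depth release indicating probable death. The likely date is when vertical movement stopped.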